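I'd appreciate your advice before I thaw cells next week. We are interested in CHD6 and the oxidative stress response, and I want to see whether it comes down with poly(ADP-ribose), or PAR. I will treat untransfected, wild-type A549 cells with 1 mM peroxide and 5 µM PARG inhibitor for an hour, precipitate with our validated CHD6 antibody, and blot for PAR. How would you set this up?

Go ahead with the co-immunoprecipitation. CHD6 causes trouble in this assay when it is overexpressed, because the excess suppresses PAR formation and the polymer must then be supplied on beads. Your untransfected cells contain only their normal amount of CHD6, so that concern does not apply.

Prepare cultures with and without peroxide, keeping the PARG inhibitor in both. Add a third that receives a PARP inhibitor before the peroxide, to show that any smear depends on PAR synthesis. Lyse everything cold with protease, PARP and PARG inhibitors so that polymer is neither made nor lost in the tube. Sonicate briefly, clarify and save some input.

Divide each extract between your CHD6 antibody and matched control IgG. After washing, elute in hot SDS sample buffer and probe the inputs and eluates for PAR and CHD6.

Look for a peroxide-induced smear in the CHD6 precipitate that exceeds the IgG background and disappears with PARP inhibition. Describe that as association, since another protein could link the two.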